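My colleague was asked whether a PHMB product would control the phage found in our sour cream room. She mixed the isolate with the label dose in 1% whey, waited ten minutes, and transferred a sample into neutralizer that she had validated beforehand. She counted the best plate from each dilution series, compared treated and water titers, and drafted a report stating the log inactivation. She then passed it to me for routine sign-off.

**Review:** The arithmetic is fine, but the inactivation claim should wait. PHMB can aggregate phages without destroying them. Because an aggregate produces a single plaque, counts can drop sharply while the particles remain infectious. Validating the neutralizer shows that the product is quenched, but says nothing about aggregates formed before quenching.

Please run three independent time courses, sampling before addition and after 2, 10, 20 and 30 minutes. Keep every tenfold dilution, including those beyond the first expected blank, and work out their titers individually. In each adjacent pair, the more dilute plate should carry about one eleventh of the combined plaques. Over time, any increase should stay within the variation of the water control.

Repeated departures must not be averaged away. They mean the report should say that inactivation could not be quantified and aggregation is suspected. In that case, quote the highest well-supported titer from ten minutes onward as a lower bound on survival.

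Orderly results would justify "reduction in plaque-forming units." To claim destruction, seek electron microscopy showing empty heads or damaged tails relative to untreated phage.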